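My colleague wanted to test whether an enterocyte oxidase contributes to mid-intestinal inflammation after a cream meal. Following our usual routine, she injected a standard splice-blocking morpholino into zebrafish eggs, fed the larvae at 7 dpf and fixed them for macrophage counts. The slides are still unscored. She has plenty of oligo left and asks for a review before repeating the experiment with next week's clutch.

**Review.** These slides cannot rule out a role for the oxidase, because injected oligo has largely lost its effect after a week. The tempting repair is to gavage the larvae or buy a cell-penetrating version, on the assumption that ordinary oligo never gets beyond endosomes. Neither is needed here. The specialized enterocytes of the mid-intestine continually take in luminal fluid, and enough morpholino reaches its target to change a biological response.

For the repeat, leave the eggs uninjected. At 6 dpf, transfer larvae to 20 µM morpholino, which takes 60 nmol for 3 ml of fish water. Set up siblings in matched control oligo. Offer the cream 24 hours later, holding the oligo at 20 µM until fixation. If the oxidase is long-lived, extend exposure to about 48 hours.

Count macrophages beside the pinocytic segment, since uptake is confined there. Expect incomplete knockdown. This approach has little validation, so use tagged oligos to sort the cells that take them up, and compare target and control by quantitative RT-PCR. Confirm any phenotype with a second morpholino.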